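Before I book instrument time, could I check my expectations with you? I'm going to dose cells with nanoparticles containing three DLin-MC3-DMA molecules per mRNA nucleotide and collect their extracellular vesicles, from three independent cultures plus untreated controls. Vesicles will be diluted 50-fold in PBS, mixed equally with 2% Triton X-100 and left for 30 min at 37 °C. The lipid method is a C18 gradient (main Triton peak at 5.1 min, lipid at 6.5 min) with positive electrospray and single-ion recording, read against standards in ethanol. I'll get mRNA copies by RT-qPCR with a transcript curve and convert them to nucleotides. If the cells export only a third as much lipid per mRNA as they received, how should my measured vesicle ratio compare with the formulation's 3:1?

The thing I'd wonder about is Triton suppressing electrospray, since your samples contain 1% and your ethanol standards have none. That would make the lipid read low, but it needs the two to reach the source together. Triton's oligomers cluster fairly closely on C18, and the much greasier MC3 comes off 1.4 minutes after the main peak, so substantial overlap seems unlikely. A routine spike into untreated vesicle lysate will confirm recovery. Once you correct for dilution, including the 100-fold on the lipid side, and multiply mRNA copies by transcript length, the units match your formulation's. You should measure about one lipid per nucleotide, so roughly 1:1 against the original 3:1.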